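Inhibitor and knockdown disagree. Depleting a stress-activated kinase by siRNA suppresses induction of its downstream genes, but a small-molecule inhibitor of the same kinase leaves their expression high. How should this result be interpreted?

Treat the kinase's role as unresolved until both tools are validated. My first suspicion would be the inhibitor, which may be missing its target at that dose or inducing the same genes by another route. These are the explanations I'd consider, in order:

1. The kinase isn't adequately inhibited. Cellular potency is often much weaker than biochemical potency, and late dosing leaves existing transcripts in place. Use fresh compound, pretreat for an hour, and check phosphorylation of a direct substrate.
2. The inhibitor activates the response. High doses can trigger parallel stress pathways, while partial occupancy by some ATP-competitive inhibitors activates the target itself. Induction in unstressed cells is the giveaway, and the fix is a different dose or a chemically unrelated inhibitor.
3. The siRNA acts off target. This becomes the leading suspect if you used only one sequence and know the inhibitor works. Confirm with two independent siRNAs at about 5 to 10 nM, and rescue with an siRNA-resistant construct.
4. The protein matters, but its catalytic activity doesn't. Knockdown also removes scaffolding and other enzymatic functions that an inhibitor may spare. This is plausible, but needs the first three excluded.

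The quickest discriminating experiment is an inhibitor titration in threefold steps, with and without stress, in control and knockdown cells. Measure substrate phosphorylation early, typically at 30 to 60 minutes, and target mRNAs at about four to six hours, alongside viability.

If phosphorylation never falls, suspect inadequate inhibition or another kinase sharing the substrate. If the drug induces the genes even after knockdown, it is probably acting off target, whereas drug induction that disappears with knockdown suggests paradoxical activation. If phosphorylation is abolished and the drug alone does nothing, yet stress still induces the genes, the last two explanations remain.

To separate those, compare wild-type and kinase-dead rescue at near-endogenous levels, using a CRISPR knockout if knockdown is incomplete. Rescue by both supports a noncatalytic role, rescue by wild-type alone means activity is required, and rescue by neither suggests an siRNA artefact.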